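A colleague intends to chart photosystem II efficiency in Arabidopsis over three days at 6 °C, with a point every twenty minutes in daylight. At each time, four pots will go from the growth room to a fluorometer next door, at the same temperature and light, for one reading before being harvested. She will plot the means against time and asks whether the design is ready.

Each plant is harvested after its only reading. The twenty-minute spacing therefore describes how often the operator works, and no leaf carries a history of measurement into its data point.

Spacing becomes a concern when the same chilled Arabidopsis plants are measured again and again. There, preliminary evidence points to substantial inhibition when saturating-pulse readings come more often than hourly, and one would start hourly and compare against plants spared the daytime routine.

Whether pulses or accompanying dark periods are responsible is unknown, but the answer makes no difference to this design. No plant receives either repeatedly, and the instrument is in another room, so the waiting pots are not exposed to its flashes. An additional spared group would have exactly the history that every sampled plant already has.

She can choose the interval from the kinetics she wants to resolve and the number of pots she can grow. The plan should go ahead at twenty minutes, with the means plotted as proposed.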